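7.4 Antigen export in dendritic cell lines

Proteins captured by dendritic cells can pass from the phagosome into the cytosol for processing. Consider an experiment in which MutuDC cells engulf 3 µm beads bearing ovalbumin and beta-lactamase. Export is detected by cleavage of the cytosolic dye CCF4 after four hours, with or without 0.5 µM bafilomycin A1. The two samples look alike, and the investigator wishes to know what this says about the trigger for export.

Such a result shows at most that export can proceed without strong acidification. Inhibited phagosomes may still acidify slightly, allowing export that ammonium chloride would abolish. Because laboratories report differing outcomes, examine this in each line.

Record pHrodo bead fluorescence over time and calculate (drug − start)/(vehicle − start). Values above zero indicate residual acidification. In parallel, assay export under the minimum ammonium chloride concentration that holds fluorescence steady. Export that withstands both agents and verified neutralisation supports independence. Sensitivity to the base alone is only suggestive, since it also swells compartments.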